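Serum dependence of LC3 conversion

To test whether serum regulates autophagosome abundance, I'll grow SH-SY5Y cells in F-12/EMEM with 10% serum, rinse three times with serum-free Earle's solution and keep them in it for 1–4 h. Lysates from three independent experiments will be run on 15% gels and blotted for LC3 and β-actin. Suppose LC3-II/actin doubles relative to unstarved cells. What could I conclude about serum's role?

Could the medium change itself raise LC3-II? Here it readily could, because Earle's solution lacks amino acids and vitamins as well as serum. Amino acid withdrawal inhibits mTORC1 and induces autophagy well within 1–4 h, so it could explain the entire doubling. Replication cannot separate changes that always occur together.

To isolate serum, rinse all cultures identically and refeed with F-12/EMEM with or without 10% serum, keeping Earle's as a positive control. Paired bafilomycin A1 wells would distinguish increased formation from reduced clearance.

As planned, the result would suggest that combined nutrient and serum starvation increases autophagosome abundance, but you could not conclude that serum itself plays a role.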